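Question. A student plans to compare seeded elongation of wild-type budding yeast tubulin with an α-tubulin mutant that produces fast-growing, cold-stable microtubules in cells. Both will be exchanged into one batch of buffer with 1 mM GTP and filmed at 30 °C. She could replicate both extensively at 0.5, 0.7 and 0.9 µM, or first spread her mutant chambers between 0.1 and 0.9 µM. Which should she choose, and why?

Model answer. Buffer differences can distort rates, but the common exchange removes that concern. The real issue is whether identical conditions remain usable after a protein's tendency to assemble has changed. Elongation can be followed only where subunits are plentiful enough to add to seeds without collecting into polymer or aggregates elsewhere. More strongly associating subunits may meet that requirement only when more dilute.

This mutant's phenotype suggests such a shift. The first design could thus replicate a failed assay many times, lending confidence to a false verdict that the mutant cannot elongate.

She should choose the broad series, because some assembly-favouring mutants yield full kinetics at roughly a third of the usual concentrations, where wild type doesn't grow. She should then replicate several points within each protein's range. Without overlap, fitted slopes provide the comparison: twice the slope means twice the apparent on-rate.

If no pure concentration serves, she should attempt 1:1 blends totalling 0.5, 0.7 and 0.9 µM, each paired with wild type at that total. The largest wild-type share, 0.45 µM, must also be run alone and fail to grow. Growth in the blends would then demonstrate a mutant contribution, without establishing the pure mutant's rates.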